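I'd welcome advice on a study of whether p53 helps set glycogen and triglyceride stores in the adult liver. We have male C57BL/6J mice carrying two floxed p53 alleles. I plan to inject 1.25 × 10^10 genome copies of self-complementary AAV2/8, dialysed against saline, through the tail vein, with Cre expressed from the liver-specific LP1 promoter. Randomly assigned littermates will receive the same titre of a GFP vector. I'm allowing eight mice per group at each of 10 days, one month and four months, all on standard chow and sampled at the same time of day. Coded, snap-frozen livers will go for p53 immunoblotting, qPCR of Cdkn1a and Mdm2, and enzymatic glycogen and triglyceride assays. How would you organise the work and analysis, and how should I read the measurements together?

One thing to consider is whether the vector itself shifts the p53 baseline. AAV genomes can provoke a DNA damage response in some cells, but your dose is modest, roughly 5 × 10^11 genomes per kilogram, and adult hepatocytes are mostly quiescent. Any response should be small and largely over by ten days. It would have to persist and alter fuel storage to mislead you, which is unlikely, and both groups receive vector. A few saline-injected mice would be reassuring but are optional.

The extent of deletion matters more for interpretation. Self-complementary AAV8 transduces male mouse liver efficiently, but at this dose I would measure recombination. Non-parenchymal cells will retain p53, so even complete hepatocyte deletion leaves an intact allele signal in whole liver. Basal p53 is also faint on blots, so include a positive control and add a recombination PCR or qPCR across the deleted exons. Slow hepatocyte turnover means that deletion should persist through four months.

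I would go ahead with the design. Balance litters and cages across the 48 mice, keep feeding status consistent, alternate groups at collection and freeze the same lobe promptly, since glycogen degrades quickly. Record body and liver weights, subtract free glucose and glycerol in the respective assays, and express stores per gram and per liver. Fit vector, time and their interaction, accounting for litter, and report Cre versus GFP differences with confidence intervals at each time.

Establish deletion first, then read lower Cdkn1a and Mdm2 as supporting evidence. Both have other regulators, so small changes in unstressed liver do not imply failed deletion. With deletion confirmed, altered glycogen or triglyceride supports a role for hepatocyte p53. An early, sustained change suggests a fairly direct role, an early change that fades suggests compensation, and a late change suggests a cumulative or indirect effect. Unchanged stores with narrow intervals argue against a substantial role in chow-fed males at that time of day.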